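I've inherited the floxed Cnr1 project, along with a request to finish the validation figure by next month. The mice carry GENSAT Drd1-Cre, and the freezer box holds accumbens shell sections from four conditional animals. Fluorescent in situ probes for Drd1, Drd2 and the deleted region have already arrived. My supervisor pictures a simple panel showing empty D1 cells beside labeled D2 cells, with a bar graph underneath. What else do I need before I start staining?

Above all, I need Cre-negative littermates in the same batch, to see whether the D2 cells really are spared. With this Cre line, most can lose the targeted mRNA, and a few labeled survivors would look deceptively reassuring. It may not happen with Cnr1, since the evidence is slim. I'll also request germline-null sections, as perhaps a fifth of cells can score positive despite complete deletion. My bars will show (conditional − null) / (Cre-negative − null) for each type's positive fraction. If the D2 bar falls well below one, "D1-specific" comes off the figure.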